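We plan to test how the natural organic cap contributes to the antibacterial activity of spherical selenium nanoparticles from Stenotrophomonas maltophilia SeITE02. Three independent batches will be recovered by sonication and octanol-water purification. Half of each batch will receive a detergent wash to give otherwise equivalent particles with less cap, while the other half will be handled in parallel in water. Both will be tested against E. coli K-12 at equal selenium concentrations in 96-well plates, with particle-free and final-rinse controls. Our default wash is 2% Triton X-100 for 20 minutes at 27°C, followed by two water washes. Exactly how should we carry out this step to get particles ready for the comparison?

Your comparison needs the wash to remove cap while leaving the particles otherwise alike. Selenium lost during washing is harmless provided you match concentrations by measuring the final suspensions. The parallel water treatment covers handling, and 27°C is too mild to make crystallization a major concern. Two washes may leave some Triton, but E. coli tolerates it well, and your final-rinse control tests for soluble carryover.

The harder problem is that the cap helps keep these particles apart. Triton can stabilize them while it is present, but you then rinse it away and pack the stripped particles into a pellet. They may aggregate while the water-treated half redisperses, though results differ between labs on whether detergent stripping increases particle size. At equal selenium concentrations, you would then have fewer, larger objects with less accessible surface and faster settling. Lower activity could look like loss of an antibacterial cap component when it came from poorer dispersion, and neither control would reveal this. Whether your wash goes that far cannot be predicted from the recipe, so it should not be fixed yet.

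First use a small portion of one batch to compare water with, say, 0.1%, 0.5% and 2% Triton for 20 minutes at 27°C. These concentrations are starting guesses. Collect the particles with the gentlest spin that recovers them, wash twice in water, and resuspend with identical brief, cooled bath sonication, never letting the pellets dry. Confirm cap loss as protein and carbohydrate per unit selenium, using detergent-compatible assays. Then compare size distributions by dynamic light scattering in your assay medium, at the start and end of a cell-free incubation matching the assay.

Prepare all three batches with the mildest wash that clearly reduces the cap while keeping size close to the water-treated half. If none does both, aggregation remains a serious confound, and you can attribute an activity difference only to cap removal and altered dispersion together.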